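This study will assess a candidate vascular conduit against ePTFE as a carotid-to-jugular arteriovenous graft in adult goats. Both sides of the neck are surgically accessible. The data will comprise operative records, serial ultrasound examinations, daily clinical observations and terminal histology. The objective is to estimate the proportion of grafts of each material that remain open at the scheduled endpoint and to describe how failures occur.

Allocation. Each goat will receive one graft, randomized for material and side, with the contralateral jugular preserved. A paired design is rejected because either material can cause outflow stenosis within approximately four weeks, and bilateral obstruction can produce fatal brain edema.

Monitoring. The graft and both jugulars will be imaged weekly. Bilateral narrowing will be classified primarily as a neurological hazard, triggering prompt veterinary assessment and more frequent examinations regardless of flow or demeanor. Seizures, blindness, ataxia, head pressing, dullness or head swelling will require emergency care.

Estimation. Patency will be calculated as grafts open at the endpoint divided by all grafts implanted. Any survivor-only figure will appear beside it, since stenosis-related losses are not random and their exclusion inflates patency. The venous anastomosis and outflow vein will be sectioned before any failure is labeled thrombotic.

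Limitations. Unilateral placement is an untested precaution and will not protect the grafted vein. Because evidence for the hazard is sparse and inconsistent across laboratories, investigators will verify it locally by comparing vein images with brain findings after every unscheduled death.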